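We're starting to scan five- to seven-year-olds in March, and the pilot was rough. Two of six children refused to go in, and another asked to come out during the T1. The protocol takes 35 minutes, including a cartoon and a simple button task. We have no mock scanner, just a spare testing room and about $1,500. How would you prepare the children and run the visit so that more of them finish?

I'd turn the spare room into a pretend scanner and cut the protocol to about 20 to 25 minutes. A play tunnel on a low, sturdy table, a cardboard front, a mock head coil, headphones, a tablet and a spare button box should cost $500 to $800. Play recordings of your actual sequences, and spend the rest on prizes and a weighted lap blanket approved by your MR safety officer.

A week ahead, send families a short video of a child going through the visit, plus the sounds to play at home. Ask about fear of noise or the dark, and let the child choose a film. Coach parents to be matter-of-fact, since "don't be scared" suggests there is something to fear.

Book 90 minutes when the child is rested and fed, and have one person stay with them throughout. Spend 20 to 30 minutes practicing: scan a teddy, show sharp and blurry photos, rehearse the button task, then play statues in the tunnel while the sounds get louder. Pause the cartoon when they wiggle. Children who can't manage five minutes, or are very shy, usually do better returning another day.

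After a toilet stop, let them explore the real scanner, send in a metal-free teddy and ride the bed. Have the film playing before they slide in, fit child-sized hearing protection and padding, and keep a screened parent or researcher beside them with a hand on their leg. Start with the film during the localizer, then run the task in three- to four-minute pieces, then the T1 with the film back on. Move the T1 earlier if it's your main measure. Check it immediately, and talk between scans, warning them about each new noise.

If a child asks to come out, bring them out straight away, offer a break or another visit, and give the prize regardless. Pilot again before March, and recruit 20 to 30% extra, especially among five-year-olds.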